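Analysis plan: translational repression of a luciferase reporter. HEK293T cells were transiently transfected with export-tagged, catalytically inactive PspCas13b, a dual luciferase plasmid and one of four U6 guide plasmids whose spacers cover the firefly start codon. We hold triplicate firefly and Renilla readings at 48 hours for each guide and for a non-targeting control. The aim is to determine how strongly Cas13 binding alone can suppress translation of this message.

These readings arise from two things: how well bound Cas13 obstructs ribosomes, and how much guide reaches the cytoplasm. U6 guides stay mostly nuclear even with export-tagged Cas13b, so repression may be partial or absent despite a good spacer. We will therefore add a U1 arm, whose guides are capped and exported, before drawing conclusions.

Each cassette will contain the human U1 promoter (about 400 bp), adenosine at +1, the 30-nucleotide spacer, the direct repeat, the native downstream region (about ten nucleotides) and the U1 3′ box. The whole snRNA body will be omitted, including stem-loop 4 and the Sm site, which triggers nuclear re-import.

After validating spacers with active PspCas13b, we will test both promoters with identical spacers and the same inactive protein. Repression will be calculated as 1 − (targeting firefly/Renilla ratio ÷ non-targeting ratio), using each promoter's own control. Weak repression under U6 alone will not count as evidence against blocking. Support for this design comes mostly from transient reporter assays, so our paired comparison will establish the effect size.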